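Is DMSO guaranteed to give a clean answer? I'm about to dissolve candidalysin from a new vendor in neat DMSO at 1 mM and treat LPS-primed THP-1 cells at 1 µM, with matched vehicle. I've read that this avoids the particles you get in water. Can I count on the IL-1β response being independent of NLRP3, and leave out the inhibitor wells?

No, keep those wells, although your preparation is the right one. In THP-1 cells, aqueous candidalysin is particulate, around tenfold less cytotoxic, and drives IL-1β through NLRP3, while 1 µM from DMSO works without it. That holds for one supplier's peptide, though, and results aren't consistent between labs. Examine a 10 µM dilution of your lot at 200× beside vehicle. Then pretreat cells with 2 µM MCC950 for an hour. Go ahead with DMSO, and call the response NLRP3-independent if MCC950 leaves it intact while blocking your nigericin control.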